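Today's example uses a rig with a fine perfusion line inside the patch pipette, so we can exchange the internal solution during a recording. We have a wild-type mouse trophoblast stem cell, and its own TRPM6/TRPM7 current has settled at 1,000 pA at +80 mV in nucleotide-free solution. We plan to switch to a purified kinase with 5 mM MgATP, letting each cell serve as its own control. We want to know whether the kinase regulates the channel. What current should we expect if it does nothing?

The usual approach is to expect 1,000 pA and credit any fall to the kinase, and its flaw is that the MgATP inhibits the current by itself. You may have read that TRPM6/TRPM7 heteromers are insensitive to it. That was reported after overexpression. In our cells, TRPM6 buys only about a factor of two, taking the IC50 from 1.5 to around 3.2 mM. We do not yet know why the two systems disagree.

So write this down: I = I0 / (1 + ([MgATP]/3.2)^1.8). Here I0 is the nucleotide-free plateau, concentrations are millimolar, and we assume complete block at saturation. Put in five, and you get about 300 pA. A completely inactive kinase would appear to remove seventy percent of your current!

Now choose the concentration for the job. We only want to feed an enzyme, so start at one or two millimolar, keeping about ninety or seventy percent. Include a positive control for phosphorylation, because this curve says nothing about what the enzyme needs.

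Next, match free magnesium on both sides of the switch. It is an inhibitor in its own right, with an IC50 around 0.6 to 0.7 mM. Will matching it protect you from MgATP? No, it will not.

Then run a pilot without kinase, interleaving cells switched to MgATP with cells switched to more nucleotide-free solution. Allow about 400 seconds for the current to develop, and wait for a new plateau after the exchange. Measure at +80 mV, since external divalents leave very little inward current. Our percentages are calculated estimates, so if your ratio disagrees, titrate and fit your own curve.

Check for outward rectification and suppression by high internal magnesium, and do not take inhibition by MgATP to mean that TRPM6 is absent.

Finally, work out cell numbers from the amplitude and variance in your chosen solution, where leak and noise loom larger. Judge the kinase against controls that receive exactly the same MgATP.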